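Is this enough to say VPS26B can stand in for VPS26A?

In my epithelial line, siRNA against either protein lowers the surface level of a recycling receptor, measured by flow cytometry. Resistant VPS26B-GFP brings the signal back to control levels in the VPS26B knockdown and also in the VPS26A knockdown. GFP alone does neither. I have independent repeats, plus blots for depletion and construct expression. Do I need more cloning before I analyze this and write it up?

You can write it up with the constructs you have.

Extra cloning becomes necessary when a fusion rescues its own knockdown but fails to rescue its paralog's. A tag can leave enough function for the first task and too little for the second, so that failure has to be retested with untagged protein before anyone claims distinct roles.

Your fusion rescued the VPS26A knockdown. Whatever GFP may have cost it, it kept enough activity to do the job, and the ordinary reading stands. I would finish like this.

1. Check on your blots that VPS26A stays depleted in the rescued samples. Recovery should not be explained by a weaker knockdown.
2. Apply the same live-cell, singlet and GFP gates to the fusion and GFP-only samples. Take the median receptor signal for each and subtract the staining background.
3. Compare the rescue with both the GFP-only knockdown and the control-siRNA cells from the same day. The first comparison shows improvement, and the second shows how complete it is.
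4. Calculate fractional recovery as (rescued − knockdown) / (control − knockdown). Zero means no recovery and one means a return to control. Plot each independent repeat and give a confidence interval, without counting individual cells as replicates.
5. Report how much fusion was present relative to endogenous VPS26B. If it was overexpressed, you have shown what the protein can do at that dose. Normal amounts evidently don't fully cover the loss, since your VPS26A knockdown has a phenotype.
6. Keep the claim to this receptor and this direction. Other cargoes, or VPS26A replacing VPS26B, are separate questions.

A suitable sentence would be: "At the expression level tested, VPS26B-GFP restored surface receptor after VPS26A depletion, showing that VPS26B can substitute for VPS26A in this assay."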